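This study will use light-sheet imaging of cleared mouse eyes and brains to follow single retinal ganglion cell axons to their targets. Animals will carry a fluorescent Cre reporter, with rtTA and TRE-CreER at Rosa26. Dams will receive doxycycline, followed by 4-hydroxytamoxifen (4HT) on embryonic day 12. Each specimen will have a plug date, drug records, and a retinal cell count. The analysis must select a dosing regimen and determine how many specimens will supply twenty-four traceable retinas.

Cell counts from this driver reflect 4HT dose only if the Tet promoter has remained inducible. That capacity can be lost when doxycycline begins after about E5, probably through epigenetic silencing. Pooling all specimens by 4HT dose could therefore mistake an unresponsive driver for underdosing.

We will first classify litters by doxycycline start day. Only starts at E2–E4 will inform dose selection, and new litters will receive a pilot concentration of 1 mg/mL in water from E3 through E13. Late starts will be reported separately and will not justify higher doses. Litters exposed from conception and given 4HT will serve only as positive controls, since their recombination may precede injection. Doxycycline-only litters will establish background.

Retinas will be graded as blank, sparse (1–50 cells), or denser. We will select the dose with the highest traceable fraction, p, counting blanks in the denominator, and collect at least 24/p retinas across several litters. Patches will not be assumed to represent single recombination events.

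Because evidence for the window is limited, we will compare early and late starts with our reporter before scaling up.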